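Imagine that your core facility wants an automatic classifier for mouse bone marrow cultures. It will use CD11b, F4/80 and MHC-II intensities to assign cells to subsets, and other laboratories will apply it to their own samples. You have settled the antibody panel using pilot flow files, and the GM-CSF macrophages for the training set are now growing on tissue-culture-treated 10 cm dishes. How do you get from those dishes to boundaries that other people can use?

Your classifier will learn whatever the harvest does to the cells. These macrophages cling tightly, and your instinct will be to put them in the incubator with Accutase until they let go. That costs you some CD11b staining, probably because the enzymes cut the protein, and you may still have to scrape about half the cells. Boundaries learned from the dimmed population could misassign cells prepared elsewhere. Consistent handling cannot guarantee a fix, because different populations may lose different amounts.

So remember this above all: allow ten minutes at room temperature, and then scrape.

Begin with a rinse in PBS lacking calcium and magnesium. Cover the cells with 4 mL of room-temperature Accutase and leave them on the bench. At ten minutes, however many remain stuck, pipette the freed cells into cold medium containing 10% serum. Scrape the remainder gently into cold PBS, rinse, and combine all the fractions. Pellet them for ten minutes at 300 × g, wash, and add your antibodies and a viability dye.

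This advice rests on little replication, so verify it. Put sister dishes in EDTA on ice for 15 minutes and scrape them. Using matching live gates, calculate Accutase intensity over EDTA intensity for every marker. If that falls short of one by more than your replicates vary, digest for less time or adopt EDTA.

Look at survival and subset proportions as well, since even the mild digestion can moderately change F4/80 and subset frequencies. Your reference is imperfect too: roughly three cells in ten die, possibly unevenly across subsets. Density-gradient debris removal can bring viability to around 90% with little effect on the profile.

Could you take a shortcut? Trypsin sharply reduces F4/80, and untreated plastic raises MHC-II and shifts subsets, so both alter your classifier's inputs. Hold the dish type fixed, and give your users both the dish type and the harvest procedure.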